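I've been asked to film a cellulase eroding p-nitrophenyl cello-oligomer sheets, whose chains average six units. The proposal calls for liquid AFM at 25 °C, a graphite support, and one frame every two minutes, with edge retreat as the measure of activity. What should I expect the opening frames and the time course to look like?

Everything rests on the outline of something stuck to a surface. A surface may remodel what it binds, or favour certain assemblies, so I can't assume my starting object.

On graphite I should expect soft circles with line artefacts, rather than rigid sheets. Their height, near 3.5 nm, would look reassuringly close to the sheets' 4 nm. I can't predict a rate, and might score erratic tracking as digestion.

I'll switch to mica, which gives rigid sheets. I'll dry 60 µL of 4 mg/mL suspension on a freshly cleaved square centimetre for 16 hours, rinse, and rehydrate in 50 mM sodium acetate, pH 5.0. A dilute, never-dried deposit would be quicker, but is untested. Before adding enzyme, I'll rescan an exposed sheet in a multi-sheet aggregate at low force to confirm that its edges stay put, since isolated sheets on mica may barely erode.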